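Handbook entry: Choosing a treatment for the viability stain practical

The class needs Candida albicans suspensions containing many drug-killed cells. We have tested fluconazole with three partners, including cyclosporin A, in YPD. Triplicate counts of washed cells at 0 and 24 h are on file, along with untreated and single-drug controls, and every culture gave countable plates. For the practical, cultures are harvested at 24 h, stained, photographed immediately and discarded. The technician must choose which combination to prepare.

Choose the combination with the greatest kill at 24 h.

1. Match the reading to the use. When the aim is lasting killing, an early count can mislead, because survivors of fluconazole plus cyclosporin A can regrow by 72 h. These cultures are used and discarded at 24 h, so the counts on file already describe the material the students will see.
2. Check the controls. Untreated cells should have grown well, which shows that the inoculum was healthy and that losses reflect treatment.
3. Calculate log₁₀(CFU/ml at 0 h) − log₁₀(CFU/ml at 24 h) for each culture, where CFU means colony-forming units. Using each culture's own starting count allows for differences in inoculum.
4. Average the replicates and take the largest reduction. If the leaders differ by no more than the replicates do, use the more convenient one, since the data do not separate them.
5. Prepare the class cultures with the same doses, medium and harvest time, so that the counts still apply. No longer incubation is needed.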